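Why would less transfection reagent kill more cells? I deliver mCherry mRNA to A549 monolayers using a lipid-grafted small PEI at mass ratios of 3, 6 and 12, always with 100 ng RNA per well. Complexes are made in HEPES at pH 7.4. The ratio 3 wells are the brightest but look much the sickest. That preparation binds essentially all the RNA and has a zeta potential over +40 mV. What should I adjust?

Most people would first cut the polymer further, but that could worsen the problem. Lipid-grafted PEI can capture all the RNA and carry a high positive charge while still clumping for lack of polymer. Large clumps are thought to fall onto the monolayer and overdose it, which would explain wells that are both bright and sick.

Before adjusting anything, measure diameters at all three ratios by dynamic light scattering, using your usual incubation time. Look for micron-scale material at ratio 3 and particles of a few hundred nanometers higher up.

If you find that, make ratio 3 at pH 7.4 and pH 5.4 side by side, and repeat the sizing and viability measurements. Treat other wells with each buffer alone and polymer alone. Because the polymer dose is unchanged, recovery accompanying a size drop implicates clumping. It falls short of proof, since acidity may change other particle properties.

For routine work, try 6 or 12 if they are dispersed and tolerated. Expect dimmer cells, and check whether that expression meets your needs.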